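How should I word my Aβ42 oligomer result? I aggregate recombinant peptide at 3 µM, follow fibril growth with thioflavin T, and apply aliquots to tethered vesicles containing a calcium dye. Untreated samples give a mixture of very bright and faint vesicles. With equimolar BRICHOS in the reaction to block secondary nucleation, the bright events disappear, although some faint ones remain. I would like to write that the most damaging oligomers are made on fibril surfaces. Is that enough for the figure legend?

A vesicle lights up only when an oligomer has both formed and stayed active, so BRICHOS can erase events by preventing either. Blocking fibril surfaces leaves primary nucleation running, which makes total loss a reason to suspect neutralisation. Your bright population could be primary, and the faint survivors could be the secondary product. For now, write "Strong permeabilising activity was abolished, and its origin is unresolved."

To resolve it, count bright and faint events separately in four tests.

1. Sample from the early lag phase to the plateau at several monomer concentrations. A substantial rise ahead of fibril mass suggests primary formation, whereas secondary products rise as fibrils grow.
2. Add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should now dominate.
3. Use a chemically unrelated secondary-nucleation inhibitor, comparing reactions at their own half-times. A primary population should persist.
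4. Add BRICHOS to preformed aggregates containing both populations. Any loss reflects action after formation, though it does not prove binding or disassembly.

Name a pathway only when these tests agree.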